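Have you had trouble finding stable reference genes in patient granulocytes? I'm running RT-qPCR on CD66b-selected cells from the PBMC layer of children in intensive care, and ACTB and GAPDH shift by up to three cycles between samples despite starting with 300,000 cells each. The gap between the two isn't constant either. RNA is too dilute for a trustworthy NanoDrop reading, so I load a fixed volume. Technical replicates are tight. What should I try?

Yes, ACTB and GAPDH are often unreliable in these cells. My best bet is that your samples differ in maturity. CD66b selection from the PBMC layer collects everything from promyelocytes to activated mature neutrophils, and immature cells contain considerably more RNA and express a different mix of genes. In sepsis, and possibly other critical illness, it can also collect CD66b-low monocytic cells, which yield more RNA than mature neutrophils. Variable extraction could shift both references together, but the changing gap suggests biology or degradation as well.

Start with your existing cDNA. Test six to eight candidates, such as TBP, SDHA, YWHAZ, HPRT1, RPL32, RACK1 and UBC, on ten to twelve varied samples. Rank them with geNorm or NormFinder and use the geometric mean of the best three, dropping any that come up after about cycle 32. Add MPO and LTF for immature cells, MME for mature ones, and VCAN and CSF1R for monocytic cells. If the ACTB to GAPDH gap follows their balance, cell composition is the likely explanation.

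If it doesn't, check quantity and integrity on a Bioanalyzer Pico chip. Degradation calls for immediate lysis in guanidinium buffer with reducing agent. An RNA spike added at lysis will reveal uneven recovery, and a micro column with DNase treatment and a 14 µL elution helps with concentration.

For future samples, save a cytospin or stain for CD66b, CD14, CD10 and CD16, because your targets may follow composition even with perfect references. If they do, adjust for the immature and monocytic fractions or sort the subsets.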